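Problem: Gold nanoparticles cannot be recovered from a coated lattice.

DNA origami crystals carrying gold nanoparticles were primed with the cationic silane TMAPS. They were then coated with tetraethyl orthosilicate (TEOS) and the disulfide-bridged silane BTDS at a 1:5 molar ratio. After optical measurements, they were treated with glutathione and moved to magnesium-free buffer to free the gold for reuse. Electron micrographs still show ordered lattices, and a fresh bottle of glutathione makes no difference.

A coating's composition need not match its feed ratio. Although BTDS supplies about 91% of this mixture's silicon, the faster TEOS probably builds an uncleavable network before much BTDS is incorporated.

Remedy: Coat new crystals without TEOS, using plenty of BTDS to offset its slow growth.

1. Shake 40 µL of crystals (30 nM monomers) with 0.75 µL of TMAPS, diluted 1:9 in methanol, for 30 minutes at 4°C.
2. Add about 1.9 µL of undiluted BTDS, warm stepwise to room temperature over about eight hours, and shake overnight.
3. Incubate portions with and without fresh 10 mM glutathione for three hours, then wash.
4. Transfer both to magnesium-free Tris-acetate-EDTA for at least three hours, alongside bare and TEOS-coated controls, and image them.

Only bare and reduced BTDS lattices should disassemble. If unreduced BTDS lattices also collapse, increase the dose and coating time.

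Evidence on blends is thin and results differ among laboratories, so confirm this behavior on a small portion before committing more gold.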